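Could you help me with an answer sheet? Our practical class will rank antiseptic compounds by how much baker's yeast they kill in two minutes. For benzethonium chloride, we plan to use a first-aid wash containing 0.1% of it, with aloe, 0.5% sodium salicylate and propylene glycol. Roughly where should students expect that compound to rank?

Your students will be scoring a compound that is a minority ingredient in its own bottle. Interactions too slight to matter at equal amounts can dominate when one partner is in great excess. The protein PAI-1, for example, seems to withstand copper when challenged in its concentrated storage salt, but succumbs much more readily in less salt.

Your wash has about 31 mM salicylate, an aromatic anion, and only 2 mM of the cationic antiseptic. The related anion benzoate weakens cetylpyridinium chloride against SARS-CoV-2, probably by helping it cluster into micelles. I can't promise the same for your pair in yeast, or give you a rank, but I suspect that benzethonium would place lower than it deserves.

A bottled product can seriously understate its active, so do a trial before writing the sheet. Compare the wash with pure 0.1% benzethonium chloride, the same plus 0.5% salicylate, and salicylate alone. Keep pH, yeast density and timing equal, and shorten exposure if nothing survives. More colonies after adding salicylate to the antiseptic would indicate interference. Base the class ranking on pure compounds.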